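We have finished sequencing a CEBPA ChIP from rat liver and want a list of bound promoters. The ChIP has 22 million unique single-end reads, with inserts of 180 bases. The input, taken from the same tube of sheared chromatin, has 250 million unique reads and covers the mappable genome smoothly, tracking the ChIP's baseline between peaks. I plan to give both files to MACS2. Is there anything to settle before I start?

Your input is about ten times deeper than the ChIP and follows its baseline smoothly. An input can add weak, spurious peaks when it is so sparse or uneven that MACS2 underestimates the ChIP's local background. Yours measures that background well, so go ahead and use it.

Run MACS2 with `-c input.bam --nomodel --extsize 180 -q 0.05` and the effective genome size for your rat assembly. Remove known artifact regions, confirm that established CEBPA targets are present, and assign the peaks to promoters.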